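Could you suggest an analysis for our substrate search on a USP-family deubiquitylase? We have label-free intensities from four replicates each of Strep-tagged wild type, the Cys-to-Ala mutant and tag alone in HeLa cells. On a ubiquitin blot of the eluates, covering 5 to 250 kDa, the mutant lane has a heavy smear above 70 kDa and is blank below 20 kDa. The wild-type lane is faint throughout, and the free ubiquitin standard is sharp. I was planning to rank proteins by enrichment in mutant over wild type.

Your ranking suits these samples. It goes wrong when a Cys-to-Ala mutant holds free ubiquitin, which is thought to block the active site and can leave substrates bound only to wild type. The warning is strong mono- or di-ubiquitin in the mutant lane at about 8–17 kDa. Your blot covers that region, detects the standard and shows no such bands. The heavy smear is what a working trap should give, so go ahead.

1. Remove common contaminants, log2-transform the intensities and check that replicates agree. Keep proteins measured in at least three replicates of one condition.

2. Test mutant against tag to remove bead background. Twofold enrichment at a 5% false discovery rate is a reasonable starting threshold.

3. In each enzyme pulldown, subtract the bait's log2 intensity from each protein's log2 intensity. This prevents better recovery of the mutant from looking like trapping.

4. Subtract the wild-type mean from the mutant mean to obtain log2(mutant/wild type). Test the difference across replicates, and rank the significant proteins from the largest positive value down. Put proteins consistently detected only with the mutant in the top group too, without assigning them an exact ratio. Equal binders remain possible substrates, but have lower priority.

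5. Confirm the leading interactions by reciprocal and endogenous immunoprecipitation. Include ethidium bromide for any DNA-binding candidate to check whether DNA bridges the interaction.

6. Purify each confirmed partner from cells in which it is ubiquitylated, and wash with 1 M NaCl to strip associated proteins. Incubate it with recombinant enzyme or tag alone, then blot for ubiquitin.

A mutant that holds ubiquitin chains can also collect proteins that merely ride on them, so call your hits candidates until that last assay shows removal of ubiquitin.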